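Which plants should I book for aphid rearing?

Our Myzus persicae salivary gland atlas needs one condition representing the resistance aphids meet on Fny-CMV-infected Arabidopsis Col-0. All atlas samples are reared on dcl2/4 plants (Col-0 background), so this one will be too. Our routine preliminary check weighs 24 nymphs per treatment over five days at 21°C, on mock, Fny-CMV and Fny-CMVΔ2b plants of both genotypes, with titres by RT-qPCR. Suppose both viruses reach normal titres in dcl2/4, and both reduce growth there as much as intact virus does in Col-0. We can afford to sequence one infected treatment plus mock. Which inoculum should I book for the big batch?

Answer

It depends on how much matching weights tell you, because your atlas will record what the aphids are responding to, and quite different stresses can produce equally small nymphs.

Titre would normally count against Δ2b, but dcl2/4 removes much of the silencing that holds it back, and you've stipulated normal accumulation. A baseline effect of the plant genotype doesn't decide it either, since you have mocks for both and will sequence against dcl2/4 mock. And while 24 nymphs won't establish exact equivalence, weighing more wouldn't tell you why they grow slowly.

That last question is the one I'd spend time on. Fny-CMV resistance in Col-0 is mainly feeding deterrence: aphids ingest less phloem and can recover on healthy plants. The 2b protein can also provoke a more lasting, toxic kind of resistance through interference with AGO1, which is normally restrained during infection. In dcl2/4, the small RNA population that 2b binds is greatly altered, so that restraint might not hold even at normal titre. Underfed and poisoned aphids could weigh the same on day five while their salivary glands do different things.

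Does that make Δ2b safer? It removes that particular risk, but also removes a protein that alters defence signalling in the very infection you want to represent. You would be accepting a definite difference to avoid a possible one, and equal weights provide no more assurance about its mechanism than they do for intact virus.

I'd book intact Fny-CMV plus mock on dcl2/4, with one addition to the preliminary check before you inoculate the big batch. After the final weighing, move the nymphs to healthy plants and reweigh them a few days later. Those from intact-virus dcl2/4 should rebound like those from infected Col-0. If they stay stunted while the Δ2b group rebounds, change the booking to Δ2b. I think intact virus is the better bet, though not by enough to skip that transfer.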